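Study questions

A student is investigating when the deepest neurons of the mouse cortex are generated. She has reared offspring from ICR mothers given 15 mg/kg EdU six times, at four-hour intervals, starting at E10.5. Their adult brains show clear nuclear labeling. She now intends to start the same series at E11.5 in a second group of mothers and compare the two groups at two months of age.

1. What is likely to happen to her second group?

Almost no pups will reach adulthood, because they will be stillborn or abandoned. Tolerance appears to change with stage: a regimen that spares somewhat over half when begun at E10.5 spares hardly any a day later. Shortening intervals to catch every S phase is useless without animals to examine.

2. What should she do instead?

She should give four intraperitoneal doses of 15 mg/kg, at noon on E11.5, 18:00, midnight and 06:00, counting noon on the plug day as E0.5. Exact survival is unknown, so she should watch pilot litters through nursing and space injections further if many die. Merely lowering each dose is unproven, since drug toxicity and handling stress have not been distinguished.

3. How can she tell whether enough cells are labeled?

At birth, labeled subplate neurons should be about five times as dense as after one injection. In adults, she should calculate the fraction of NeuN-positive cells in the layer that carry EdU, at several rostrocaudal levels. Two windows totaling nearly 100% would not prove saturation, because inherited label lets them overlap.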